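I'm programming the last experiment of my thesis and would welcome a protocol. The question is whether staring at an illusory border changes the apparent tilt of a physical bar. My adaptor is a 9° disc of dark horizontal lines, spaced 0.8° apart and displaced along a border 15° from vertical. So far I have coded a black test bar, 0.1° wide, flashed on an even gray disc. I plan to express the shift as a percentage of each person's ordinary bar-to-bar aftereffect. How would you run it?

I would begin by filling your test disc with lines. As coded, the background switches from ruled to empty just when you measure adaptation, and that switch alone can shrink a tilt aftereffect to almost nothing, however well you equate luminance. Your percentage would inherit the problem, because the bar-to-bar condition keeps its background while the illusory condition loses it.

Your principal test should use the same 9° disc and field luminance, with horizontal lines 0.8° apart and exactly as thick and dark as the inducers. Leave out the displacement so that no border survives. Position the lines halfway between those of the adaptor, then paint the bar over them.

Next, code three supporting displays. One has the horizontal lines interrupted by a clear band about 0.5° wide around the bar, with endpoints jittered by up to 0.3° so that they do not line up. This tells you whether intersections are responsible. The other two are deliberate mismatches at equal mean luminance: your gray disc, and short vertical lines. The vertical lines should total the same length as the interrupted ones, with positions jittered so that the spaces do not betray the bar's angle.

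Give every participant an unadapted baseline on each display, and counterbalance adaptation order. With x as test orientation, fit P(clockwise) = 1/(1 + exp(−a(x − b))). The aftereffect is adapted b minus that display's baseline b, which removes any additive bias from the lines. Look at a too, because texture that simply obscures the bar would lower it.

Your key analysis is the within-person difference between matched and mismatched aftereffects. Report bar-to-bar adaptation alongside it, and expect that to remain much larger.

Keep the bar black unless you pilot alternatives. This advice rests on small samples, and there is no accepted measure of background similarity, so let your own difference scores establish how much it matters.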